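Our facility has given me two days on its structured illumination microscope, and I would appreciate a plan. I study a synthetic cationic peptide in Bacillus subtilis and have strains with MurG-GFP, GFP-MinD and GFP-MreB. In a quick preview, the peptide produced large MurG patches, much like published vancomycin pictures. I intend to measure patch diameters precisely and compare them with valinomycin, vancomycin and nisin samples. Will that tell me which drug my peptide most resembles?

Set your exposure to capture the faint signal between the patches, and make that your main comparison. Diameter is not an established way to separate these drugs, and all three produce large foci. Valinomycin does so because depolarization bunches fluid membrane domains together without dissolving them, and MurG, which apparently does not need the potential, remains on them.

Look for small foci surviving beside large ones with valinomycin, no small foci with vancomycin, and additional cytosolic fluorescence with nisin. Score these three features independently. Judge the cytosol in the unreconstructed widefield images, since reconstruction can suppress diffuse light and introduce speckles.

Organize the work in this order.

1. Before your booking, find concentrations that lower exponential growth by 50–70% without lysis. Try valinomycin near 10 µg/mL with 300 mM KCl, alongside a matched medium control.
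2. Grow cells in rich medium at 30°C and treat at about OD600 0.3, as growth phase affects MurG distribution.
3. Acquire fresh fields at 10 and 30 minutes, rejecting cells that have faded in phase contrast. Expect fewer small foci at the later valinomycin time point.
4. Stain parallel samples with DiIC12 to see whether fluid domains cluster similarly.
5. Measure depolarization using DiSC3(5) together with your MinD strain. The peptide could interfere with the dye, and MinD can respond to drugs that do not depolarize.
6. Photograph your MreB strain twice, 30 seconds apart, and merge the images. Assess only unclustered MreB on the membrane, because membrane-active compounds can make immobile clumps. Full overlap signals arrested wall synthesis, as expected for vancomycin and nisin, while valinomycin allows movement.

Draw your mechanistic conclusion from the last two steps. The MurG comparison uses just one drug per class, and older work called MurG insensitive to depolarization, so verify your references on the same instrument.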